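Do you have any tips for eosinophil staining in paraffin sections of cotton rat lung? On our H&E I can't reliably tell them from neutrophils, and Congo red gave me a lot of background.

I'd switch to alkaline Sirius red (Llewellyn's method, not picrosirius), which gives red eosinophil granules on a much cleaner background than Congo red. Your H&E trouble is common, because cotton rat neutrophils have pinkish granules too.

Dissolve 0.5 g of Direct Red 80 in 45 mL of water, then add 50 mL of absolute ethanol and 1 mL of 1% sodium hydroxide. Add 20% sodium chloride dropwise until a faint haze appears, usually within 4 mL, then leave overnight and filter. Cut sections at 3 to 4 microns, dewax, stain lightly with hematoxylin, blue, and rinse in ethanol. Stain for one to two hours in a covered jar, wash in running tap water for about ten minutes, then dehydrate, clear and mount.

Try 30, 60 and 120 minutes on spare sections first, and use the shortest time that gives crisp granules. Include cotton rat small intestine or a known eosinophil-rich lung as the positive control, plus a neutrophil-rich section to check that those stay pale. If background persists, shorten the staining and wash longer. If the granules fade between runs, make fresh stain.

Luna's stain is a reasonable second choice, although red cells also stain, which is a nuisance in congested lung. If neutrophils still confuse the counts, try immunohistochemistry for major basic protein or eosinophil peroxidase. The antibodies are generally raised against mouse or human proteins, so test cross-reactivity with mouse lung alongside, and start with pepsin retrieval for major basic protein. For future animals, a lavage cytospin stained with Wright-Giemsa makes a useful independent check.

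Count blinded at 400x or higher, accepting only cells with both distinct red granules and a visible nucleus. Keep peribronchiolar, perivascular and alveolar counts separate. If this is for RSV enhanced disease, score neutrophils on the adjacent H&E as well, since neutrophilic alveolitis is a major feature in cotton rats.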